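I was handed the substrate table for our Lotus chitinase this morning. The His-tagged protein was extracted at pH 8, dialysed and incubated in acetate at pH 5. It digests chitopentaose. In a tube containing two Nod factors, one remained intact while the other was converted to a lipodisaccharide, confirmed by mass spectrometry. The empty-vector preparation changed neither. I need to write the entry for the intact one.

Digestion of chitin oligomers does not show that a preparation is fit to cleave Nod factors. If chitopentaose were my only positive, I would extract again at pH 7.5, add glycerol, neutralise and assay fresh at pH 7. But this enzyme cut another Nod factor in the very same tube, so neither purification nor buffer has silenced that activity. Some structures simply resist particular enzymes. I will keep the existing protocol and enter "no cleavage detected under these conditions", giving the pH, incubation time and detection limit alongside the result for the susceptible Nod factor.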